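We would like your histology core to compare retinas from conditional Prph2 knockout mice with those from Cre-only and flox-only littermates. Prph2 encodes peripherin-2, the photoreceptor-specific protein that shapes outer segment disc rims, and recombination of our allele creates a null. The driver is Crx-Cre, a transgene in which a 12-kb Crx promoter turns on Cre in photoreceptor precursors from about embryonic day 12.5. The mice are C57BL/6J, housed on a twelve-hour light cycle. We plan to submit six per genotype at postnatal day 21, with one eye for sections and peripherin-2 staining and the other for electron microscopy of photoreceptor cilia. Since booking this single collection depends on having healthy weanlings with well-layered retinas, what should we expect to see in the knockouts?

Survival to weaning depends mostly on where the gene is needed. Crx-Cre can act beyond photoreceptors, including in the pineal gland and other retinal neurons, but deleting a photoreceptor-specific gene there should do little. Even body-wide loss of Prph2, as in the rds mouse, leaves animals viable and fertile, so stray recombination is unlikely to cost you weanlings.

The embryonic onset could threaten layering if precursors needed peripherin-2 to migrate or adhere. Its job, however, begins with disc formation during the first two postnatal weeks, and the layers form independently of discs. Early deletion simply means that most photoreceptors will never make the protein, so your knockouts should resemble the germline null.

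That leaves the possibility that degeneration ruins the tissue before collection. Without peripherin-2, photoreceptors start dying at around two weeks, but their loss takes many months, so most should remain at day 21. C57BL/6J also lacks the rd1 and rd8 mutations that could hasten or confuse the picture. Any cells escaping recombination will show up in your peripherin-2 staining, while the littermates will reveal effects of Cre or the floxed allele alone.

I am confident that you can expect healthy weanlings with well-layered retinas, although less sure of the exact outer nuclear layer thickness, which should be near normal to modestly reduced, with some dying nuclei. The striking change should be absent outer segments and loss of peripherin-2 staining, leaving the inner segments unusually close to the pigment epithelium. Electron microscopy should show intact connecting cilia ending without disc stacks, abundant small vesicles in the subretinal space, and perhaps some disorganized membranous structures on cones. Both control groups should have normal outer segments. Go ahead and book the day 21 collection as planned.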